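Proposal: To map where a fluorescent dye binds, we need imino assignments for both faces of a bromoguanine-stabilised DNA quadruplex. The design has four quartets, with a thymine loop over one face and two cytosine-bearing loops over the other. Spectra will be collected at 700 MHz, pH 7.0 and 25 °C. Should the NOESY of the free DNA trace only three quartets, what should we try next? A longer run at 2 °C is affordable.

Review: One of your faces is covered by bases that can take up protons. Wherever protonation comes and goes on roughly the timescale set by the resulting frequency differences, adjacent nuclei can become too broad to detect. This probably explains how a stacked C•C pair can silence a whole quartet's iminos around pH 7. If your loops behave that way, you might discard a sound construct, or overlook dye binding at that face.

I would postpone the cold run, since such loops can keep moving even below 0 °C. Take the folded sample through pH 6.5, 5.8, 5.0 and 4.5 at 25 °C, without reannealing, and look for four extra protons' worth of area. Confirm from the aromatic peaks that the conformer mixture holds steady. Then repeat the NOESY where the imino area is greatest, and try to close the fourth H1–H8 cycle there.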